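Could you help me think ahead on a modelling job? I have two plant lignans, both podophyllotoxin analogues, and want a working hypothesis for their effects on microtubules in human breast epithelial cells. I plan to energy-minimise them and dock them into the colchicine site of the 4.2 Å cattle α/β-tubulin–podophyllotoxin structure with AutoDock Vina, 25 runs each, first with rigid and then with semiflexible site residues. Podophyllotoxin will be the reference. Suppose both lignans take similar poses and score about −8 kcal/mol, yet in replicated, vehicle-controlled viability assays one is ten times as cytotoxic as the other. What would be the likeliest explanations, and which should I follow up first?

A tenfold difference in affinity corresponds to only about 1.4 kcal/mol, while Vina's errors are roughly 2 kcal/mol or more, and a 4.2 Å structure places side chains loosely. Equal scores therefore suggest that both lignans fit the site, without establishing equal binding. Could the cattle protein be misleading you? Cattle and human tubulins of the same isotype are almost identical, including at the colchicine site, so species is a very unlikely explanation.

That leaves a real affinity difference that docking cannot resolve, or different intracellular concentrations through solubility, uptake, efflux or metabolism. A second target is less likely, though topoisomerase II deserves thought if either has etoposide-like substituents.

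My working hypothesis would be that both destabilise microtubules through the colchicine site, with the more cytotoxic one binding more tightly. Follow that up first with concentration series in a purified-tubulin polymerisation assay, using podophyllotoxin as reference, plus colchicine competition. If they prove equally potent there, measure cellular accumulation next.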